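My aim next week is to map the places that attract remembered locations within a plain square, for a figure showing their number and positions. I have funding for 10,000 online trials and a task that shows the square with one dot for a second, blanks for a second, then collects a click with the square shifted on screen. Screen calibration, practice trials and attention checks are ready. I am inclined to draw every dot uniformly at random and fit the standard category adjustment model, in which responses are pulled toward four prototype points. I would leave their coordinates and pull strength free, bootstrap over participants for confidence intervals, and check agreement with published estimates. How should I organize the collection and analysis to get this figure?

Ten thousand trials would pin down four prototypes tightly, so sample size is no obstacle to your fit. If click scatter is about 3% of the square's side, 2,500 trials per quadrant give a mean response good to 0.06%. With a pull of 15% per trial, that locates each prototype to about 0.4%. Motor error and calibration slips should mostly average out, and shifting the square prevents people from parking the cursor.

The larger risk is that the model supplies the number you want to measure. If each quadrant held two attractors, or one near the corner and another along an edge, the fit would return a compromise where perhaps nothing attracts. Bootstrapping would put narrow intervals around it, and agreement with other four-prototype fits would not expose the error.

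You could instead map the errors without that model. A 20 by 20 grid leaves 25 trials per cell and an uncertainty of 0.6% of the side. A dot 5% from an attractor moves only about 0.75%, so signal and noise are similar just where you need detail. Smoothing helps, but can merge neighbors.

Feeding each click to a new participant as the next dot lets that small bias accumulate. At the same pull, twenty steps leave about 4% of the starting distance, while scatter levels off near 6% of the side. Dots should therefore gather around attractors, separating those more than roughly 15% apart, without your specifying how many exist.

I would spend the budget on 500 such chains of 20 steps, starting uniformly, and plot the density of the last few steps. I am fairly confident this answers your question better, even if the count proves to be four. Check that the density has stopped changing across late steps, and count only peaks that persist when you resample whole chains and vary the smoothing. The four-prototype model can then be tested against your map.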